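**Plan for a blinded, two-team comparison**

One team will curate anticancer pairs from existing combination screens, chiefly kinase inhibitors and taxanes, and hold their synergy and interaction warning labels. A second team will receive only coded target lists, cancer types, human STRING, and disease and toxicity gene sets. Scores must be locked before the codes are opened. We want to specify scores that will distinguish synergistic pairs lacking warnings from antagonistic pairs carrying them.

**Choice of score.** The locked measure will be enrichment after network propagation. Blinding does nothing to alter the behaviour of shortest-path separation, which in most cancers puts synergistic unflagged pairs of these classes closer to toxicity genes as well as disease genes. An analyst assigning warnings to the nearest pairs would tend to choose the wrong group.

**Before unblinding,** the scoring team will complete four steps.

1. It will discard STRING edges scoring 400 or less.
2. It will seed a random walk with each code's pooled targets, using restart probability 0.5.
3. It will plot non-seed probabilities in descending order and keep genes preceding the point farthest from the endpoint-to-endpoint line.
4. It will run positive-tailed, preranked enrichment on separate disease and toxicity sets of 5–500 genes, then deposit normalized scores alongside separation values.

**After unblinding,** groups will be tested in both directions, one cancer at a time. Disease enrichment is mostly greater in synergistic unflagged pairs, whereas general toxicity and liver injury enrichment is mostly greater in antagonistic flagged pairs. Heart and nerve enrichment remains greater in synergistic unflagged pairs and will be tabulated separately.

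A secondary classifier will learn its sets and thresholds from training folds alone. Each disease set will award +1 at or above threshold and −1 beneath it, and each toxicity set the opposite. A positive mean of the two category means will count as effective. About half of flagged synergistic pairs escape this rule, and every flagged pair can escape in an individual cancer, so each cancer gets its own report.

**Reserved pairs.** The group contrast possibly reflects synergy or drug class rather than injury. The curators will withhold flagged and unflagged pairs matched on both, for scoring by each method. They will also supply decoy targets matched for number and degree, unrelated gene sets, and toxicity sets purged of disease genes. Separation will be retained if it recognizes warnings consistently and enrichment fails to improve on it.

We will report enrichment as the primary comparison and refer enduring heart or nerve signals for toxicity measurement.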